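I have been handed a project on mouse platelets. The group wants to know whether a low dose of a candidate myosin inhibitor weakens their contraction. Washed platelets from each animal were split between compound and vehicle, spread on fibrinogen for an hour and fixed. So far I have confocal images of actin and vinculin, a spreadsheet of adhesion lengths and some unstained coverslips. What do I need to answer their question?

Lengths won't settle this, because mild myosin inhibition loosens molecular packing while barely changing adhesion length. I need super-resolution. With STORM, I'll cluster vinculin localisations inside adhesions and measure each nanocluster's area and density (localisations divided by area), expecting larger, sparser clusters. With STED, I'll measure background-subtracted F-actin intensity per bundle width and median myosin IIA cluster intensity, expecting both to fall. Each animal's pair gets identical staining and imaging. The evidence is thin and may not transfer to mice, so I'll pilot 3 µM blebbistatin against vehicle and check force on microposts.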